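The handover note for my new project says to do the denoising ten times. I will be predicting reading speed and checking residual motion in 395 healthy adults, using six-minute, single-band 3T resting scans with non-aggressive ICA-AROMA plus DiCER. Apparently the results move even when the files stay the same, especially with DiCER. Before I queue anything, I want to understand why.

The ICA part is understood: different random starts converge on different components, so the cleaning changes, and cohort motion metrics and prediction accuracy change with it. DiCER widens that spread. Why it does is unsettled, since it might amplify ICA's differences or introduce its own.

Repeating everything from ICA onward covers both possibilities, whereas one seed shows me just one solution. I'll keep preprocessing and exclusions unchanged, carry ten fresh starts separately through to the motion metrics and reading predictions, and report each outcome's mean and range.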